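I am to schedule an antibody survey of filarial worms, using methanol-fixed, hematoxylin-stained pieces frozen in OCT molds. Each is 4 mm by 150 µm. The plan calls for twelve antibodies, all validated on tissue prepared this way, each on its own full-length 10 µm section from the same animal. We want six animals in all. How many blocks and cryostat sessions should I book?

Epitope damage from methanol is the usual concern, but the validation covers that.

My count depends on slicing a slender object along its axis when I can only align the material around it. A slight mismatch in direction accumulates over the length, until the cut enters one side and leaves the other.

Dividing width by section thickness promises 15 sections per worm. Yet a worm frozen just 1° off the block face loses 70 µm of usable depth, leaving eight. Six blocks could then give me no complete panel, and booking extra animals would be a gamble, since all twelve sections must come from one that happened to freeze nearly level.

I can't count on the mold having held them level, so I'll allow time to re-embed each piece. I'll cut a bed of plain OCT flat on the chuck, lock the head and mark the chuck's rotation. The cold worm, cleaned of old OCT, goes flat on that bed, under a little chilled OCT, and is frozen immediately. Then I'll reseat at the mark. I'll book one rehearsal first, to time this and check for twelve complete, stainable sections, and then schedule six blocks plus spares.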